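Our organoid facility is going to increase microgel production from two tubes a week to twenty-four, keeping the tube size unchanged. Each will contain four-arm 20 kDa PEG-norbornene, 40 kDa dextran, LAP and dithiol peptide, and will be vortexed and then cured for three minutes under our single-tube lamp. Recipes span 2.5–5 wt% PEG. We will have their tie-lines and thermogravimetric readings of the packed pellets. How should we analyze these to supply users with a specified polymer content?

We will fit pellet content = a + b × overall PEG. With immediate curing, this relationship is linear. The PEG-rich tie-line endpoint is unsuitable as a predictor, since recipes sharing it can give quite different pellets.

Each tube will be vortexed only when the lamp is free. Mixing all twenty-four together would create a queue exceeding an hour, and long waits can raise content or leave almost no pellet. With timing, chemistry and packing fixed, we will fill orders within the calibrated range using overall PEG = (target − a)/b.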